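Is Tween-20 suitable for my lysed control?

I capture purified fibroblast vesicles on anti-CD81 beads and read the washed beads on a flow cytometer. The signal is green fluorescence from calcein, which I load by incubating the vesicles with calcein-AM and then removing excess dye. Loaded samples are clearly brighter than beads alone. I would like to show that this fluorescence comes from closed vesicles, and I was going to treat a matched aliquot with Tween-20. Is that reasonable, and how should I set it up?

Yes, use detergent lysis as your negative control, and expect the fluorescence to drop.

Tween-20 becomes misleading in sandwich assays that capture one surface protein and detect a second. There, broken membrane can still carry both targets, which is probably why detergent can increase the reading. Those assays are better controlled with about 20 minutes of sonication alone.

Your signal comes from calcein, a soluble dye held inside by a closed membrane. Once that membrane opens, the dye escapes and is washed away. A fragment may still bind your bead through CD81, but it brings no trapped dye with it.

1. Load one vesicle preparation, remove excess dye, and divide it into equal aliquots, so that all begin with the same labeling.
2. Add Tween-20 to the treated aliquots and the same volume of buffer to the untreated one. On the first attempt, try several final concentrations, such as 1%, 5% and 15%, because this is a mild detergent and vesicles vary in sensitivity.
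3. Carry vesicle-free dye solution through the same cleanup, and use it to make a blank for each detergent concentration, including zero.
4. Incubate all tubes together in the dark. Thirty minutes at room temperature is a reasonable starting point.
5. Add equal numbers of beads, capture as usual, and wash identically to remove released dye.
6. Gate on single beads and record median fluorescence with unchanged instrument settings.
7. Calculate the retained fraction as (treated − detergent blank)/(untreated − buffer blank).
8. Keep the lowest concentration at which that fraction levels off near zero.

A fall to the blank supports your interpretation that the dye was enclosed by membrane. To exclude poorer capture as the explanation, also add detergent to beads that have already captured their vesicles. If fluorescence persists, look for incomplete permeabilization or inadequate washing.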